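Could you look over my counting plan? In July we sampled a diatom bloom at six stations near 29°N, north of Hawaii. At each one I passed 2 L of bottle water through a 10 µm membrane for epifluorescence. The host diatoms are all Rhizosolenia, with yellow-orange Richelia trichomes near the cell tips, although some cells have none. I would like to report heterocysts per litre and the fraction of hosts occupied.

Count directly from the filters you have. The case that calls for more work in these waters is Hemiaulus hauckii, whose Richelia can fluoresce only red, like the host chloroplasts, and become invisible on a membrane. That host has to be examined alive and gently crushed on glass before it is called empty. Your hosts are all Rhizosolenia, in which the symbiont shows orange on filters, so the ordinary count applies.

1. Scan each whole membrane along adjacent, non-overlapping strips.
2. Tally every Rhizosolenia cell, noting whether it contains Richelia and how many heterocysts it holds. List broken or obscured cells separately.
3. Divide the heterocyst total by 2 L to obtain heterocysts per litre.
4. Divide occupied hosts by all readable hosts to obtain prevalence. Intact, clearly visible cells without a trichome count as negatives.

Give the raw counts beside each station's estimates, since sparse filters yield less precise figures. Label the results as Richelia in Rhizosolenia. You need no extra sampling or correction factor.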